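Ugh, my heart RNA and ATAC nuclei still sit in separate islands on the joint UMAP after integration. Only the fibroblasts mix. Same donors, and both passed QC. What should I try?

I'd first suspect the features linking the datasets. Compute ATAC gene activity over gene bodies plus 2 kb upstream, log normalize it, and use 2,000 to 3,000 RNA variable genes present in both. Make sure the RNA counts include introns, which matters for nuclei. In Seurat, use CCA anchors, weight by LSI dimensions 2 to 30, and co-embed the imputed RNA values, centering the merged data before PCA. Embedding raw gene activities often gives islands.

Before rerunning, though, transfer labels and check ATAC coverage at TNNT2, PECAM1, DCN and PTPRC. If the labels match the markers and mostly score above 0.5, the separation is largely cosmetic and you can use them.

If they don't, compare cell type proportions and heart regions, since the same donors can yield very different preparations. Downsample dominant cardiomyocytes and integrate matching regions. Also look for TTN and RYR2 throughout the nonmyocyte RNA clusters. That suggests ambient RNA, which passes ordinary QC and calls for CellBender.

If the islands persist, try scGLUE, which doesn't rely on gene activity scores. You can also annotate each modality separately and compare pseudobulks by donor and cell type.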